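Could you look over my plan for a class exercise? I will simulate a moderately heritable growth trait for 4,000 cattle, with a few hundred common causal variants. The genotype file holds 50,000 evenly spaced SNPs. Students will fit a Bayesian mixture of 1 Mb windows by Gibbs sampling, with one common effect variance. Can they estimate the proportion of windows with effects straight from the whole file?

Yes. This model includes almost every window when markers vastly outnumber records, at around 150 SNPs per record. Your file gives 12.5 per record, and at that density, with your record count and kind of trait, it recovers the proportion. A separate estimate from fewer markers is unnecessary.

Keep the common variance, because window-specific variances hold the estimate near its initial value. Give SNPs in an included window an inclusion probability of 10 divided by that window's SNP count, capped at one. Have the students start chains at 0.04 and 0.4 and estimate directly from the whole file.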